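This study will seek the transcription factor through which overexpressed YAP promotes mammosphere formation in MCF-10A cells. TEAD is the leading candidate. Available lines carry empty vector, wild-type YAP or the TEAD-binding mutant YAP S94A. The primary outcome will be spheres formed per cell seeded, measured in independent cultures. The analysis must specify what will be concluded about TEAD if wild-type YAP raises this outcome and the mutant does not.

Sphere counts from a mutant line reflect every interaction that the mutation disturbs. S94A loses TEAD binding and also associates less with serum response factor (SRF). In MCF-10A cells it induces no mammospheres, whereas TEAD depletion increases them when wild-type YAP is overexpressed. Its failure will therefore be recorded solely as a requirement for the mutated region.

The primary test will cross vector or wild-type YAP with control shRNA or an shRNA targeting TEAD1, TEAD3 and TEAD4. Reduced CYR61 and ANKRD1 expression will verify the knockdown before counts are interpreted.

Within each shRNA condition, the YAP effect will be calculated as sphere-forming efficiency with YAP minus that with vector. The two vector groups will also be compared, since depletion removes what TEAD does on its own as well.

Loss of SRF recruitment is the likely explanation for the mutant's failure, although action through residual TEAD remains possible. We will assign a TEAD requirement only if depletion removes or reduces the YAP effect, and will withhold it if the effect holds or grows.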